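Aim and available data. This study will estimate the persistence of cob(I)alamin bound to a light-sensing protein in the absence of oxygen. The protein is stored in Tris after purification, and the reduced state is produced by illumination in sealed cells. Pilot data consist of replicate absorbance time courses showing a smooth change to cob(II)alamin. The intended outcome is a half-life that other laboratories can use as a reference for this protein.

Primary comparison. Buffer will be an experimental factor. Tris shortens the anaerobic life of Co(I) in CarH relative to phosphate, so more replicates in storage buffer could merely sharpen an underestimate. Each preparation will be divided between Tris and 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, with complete exchange. We will match pH, ionic strength, temperature, degassing and illumination.

Estimation. Exponential traces at 388 and 475 nm will be fitted to A(t) = A∞ + ΔA·exp(−kt), giving half-lives of ln(2)/k. Buffers will never be pooled. Any difference will prompt a Tris concentration series, in which increasing k would implicate that component.

Product checks. Timed EPR samples will verify Co(II) formation. A superoxo signal or Co(III) absorbance at 352–359 nm will flag air entry, although their absence will not exclude trace oxygen.

Reporting. Every estimate will carry its buffer, concentration, pH and temperature. The longer half-life, expected in phosphate, will be presented as a lower bound on the protein's capacity. Existing evidence covers few conditions, so we will assume no effect size beforehand.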